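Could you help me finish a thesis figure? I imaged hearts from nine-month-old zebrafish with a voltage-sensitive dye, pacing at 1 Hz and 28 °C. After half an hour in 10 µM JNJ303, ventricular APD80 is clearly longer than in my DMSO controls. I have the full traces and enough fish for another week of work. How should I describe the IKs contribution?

Please hold off on naming IKs. Half-blocking the zebrafish channel takes over ten times your concentration, so your drug is probably acting elsewhere. Today, subtract APD25 from APD80 in every heart and see whether that late interval grew relative to DMSO, as IKs block predicts. Next week, stabilize hearts in 10 µM E4031 for 30 minutes to block IKr, then add JNJ303 on top. A real IKs effect should become larger. I expect both tests to be negative. If so, write that the prolongation suggests another target, while a small IKs component remains possible.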